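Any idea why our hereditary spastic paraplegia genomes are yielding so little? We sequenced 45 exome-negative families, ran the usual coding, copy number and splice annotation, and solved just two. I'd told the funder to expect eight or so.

Most likely eight was optimistic, and your analysis also has blind spots. Genomes typically add around 5 to 15% after a negative exome, so I'd have expected four or five. I'd work through these in order:

1. Filters may be discarding answers. Update the panel, include ataxia, neuropathy and leukodystrophy genes, and allow reduced penetrance. SPG7 p.Ala510Val often fails frequency cutoffs, and ABCD1 gets overlooked in women.
2. Copy number calling misses inversions, mobile elements and small deletions. Run Manta and MELT, and inspect SPAST, SPG7 and SPG11 in IGV.
3. Repeats and mitochondrial variants need their own callers. Run ExpansionHunter, including FXN, ATXN3 and FGF14, confirm hits by PCR, and check MT-ATP6.
4. Splice annotation may be too narrow. Rerun SpliceAI with a 500 base window, reviewing scores down to 0.1 in genes with one recessive hit. Branch point variants can score as low as zero, so shortlist them separately with BPHunter, and also flag new AGs between the branch point and the natural acceptor. Many will be harmless, so confirm with RNA or a minigene.
5. Some cases may not be monogenic, so have a neurologist revisit sporadic, late onset patients.

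The quickest check is to run a few known positives through the pipeline and list every single hit in a recessive gene. Lost positives indicate a pipeline problem, while single hits show where to dig.

After that, reserve RNA-seq and long reads for the strongest families and submit candidates to GeneMatcher. I'd tell the funder now that three to five in total is more realistic.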